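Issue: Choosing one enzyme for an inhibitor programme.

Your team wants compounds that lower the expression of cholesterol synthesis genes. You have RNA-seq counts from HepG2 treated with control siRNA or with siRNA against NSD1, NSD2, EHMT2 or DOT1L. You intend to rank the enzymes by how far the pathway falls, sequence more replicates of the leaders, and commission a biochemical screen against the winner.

Check first: An enzyme belongs in the ranking only if the cells contained it. HepG2 is nearly devoid of NSD1 mRNA, with about one part or less per hundred of TBP. A pathway shift in that arm is probably off-target activity or noise. Off-target shifts can replicate well, so further sequencing could help send the screen after the wrong protein.

Action: From the control samples, compute 1,000,000 × each candidate's value ÷ the protein-coding total. Flag results below about 1, and compare them with TBP. Confirm in your own stock by immunoblot and RT-qPCR, using a positive cell line and a control without reverse transcriptase. Rank and resequence only candidates that dropped from a clearly measurable level. Require independent siRNAs or rescue before committing to the winner.

Limits: Record an undetectable NSD1 as untested, and assess it in an expressing line, which could be another liver line. Why NSD1 knockout effects have been reported in HepG2 is unresolved. Reinstate it if your blot shows a correctly sized band that knockdown eliminates.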